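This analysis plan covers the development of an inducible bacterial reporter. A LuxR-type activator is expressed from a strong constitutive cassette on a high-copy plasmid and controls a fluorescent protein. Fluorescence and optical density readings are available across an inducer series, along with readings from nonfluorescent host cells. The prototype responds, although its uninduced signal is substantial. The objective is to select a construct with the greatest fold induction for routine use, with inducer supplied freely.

The first redesign will reduce activator translation roughly a hundredfold, using BBa_B0033. A second will go lower with an inefficient start codon. Both will retain strong reporter translation and be compared with the prototype. A medium ribosome-binding site could leave the activator in large excess, where it drives transcription without ligand and can depress induced output. A deep cut may therefore improve both states.

An activator knockout will verify the source of the leak. If fluorescence persists, work will shift to the reporter promoter or readthrough.

Background-corrected fluorescence per optical density will be fitted to S = b + (a − b)c^h/(EC50^h + c^h), with baseline b, plateau a, dose c, Hill coefficient h and half-maximal dose EC50. We will report a and b separately and rank constructs by S/b at the working dose, flagging baselines indistinguishable from autofluorescence.

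We expect EC50 to rise. Weakening will stop when the ratio stops improving or EC50 × 19^(1/h) exceeds the working dose. These expectations rest on BjaR in one strain, and the fits will test them here.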